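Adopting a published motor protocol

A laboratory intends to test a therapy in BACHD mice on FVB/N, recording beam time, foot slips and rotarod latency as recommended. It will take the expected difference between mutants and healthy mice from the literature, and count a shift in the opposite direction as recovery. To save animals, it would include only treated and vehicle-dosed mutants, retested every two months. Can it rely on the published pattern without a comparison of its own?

It cannot. BACHD mice can cross faster than healthy littermates from 2 to 12 months, despite more slips and earlier rotarod falls, but results differ between laboratories. The fast finishes apply to mice tested in the morning at a single age, after rotarod, grip testing and one training day per task. They should not be assumed for repeated testing, the dark phase or another background. Without wild-types, this laboratory cannot tell whether a longer crossing is a move toward normal or away from it.

The three measures are well chosen, but the direction must be established locally. Film untreated mutants and wild-type littermates on the intended beam and schedule. Score time, pauses, slips, slides and falls blind to genotype, obtain rotarod latencies from the same animals, and use two-sided tests at each age.

If mutants are faster but make more errors or fall sooner, time alone misleads. If they are slower even with pauses removed, the conventional reading is reasonable. Add the littermates, and settle the direction before adopting crossing time as an endpoint.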